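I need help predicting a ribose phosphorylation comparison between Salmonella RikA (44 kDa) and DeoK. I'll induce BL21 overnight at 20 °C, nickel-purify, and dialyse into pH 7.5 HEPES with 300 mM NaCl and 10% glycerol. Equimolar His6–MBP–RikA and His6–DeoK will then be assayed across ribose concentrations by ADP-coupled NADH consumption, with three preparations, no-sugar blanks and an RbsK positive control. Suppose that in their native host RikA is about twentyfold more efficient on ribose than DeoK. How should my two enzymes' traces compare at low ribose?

At ribose concentrations below both Km values, equimolar enzymes give slopes proportional to kcat/Km, provided that similar fractions are active.

The MBP on RikA alone deserves a thought, since it roughly doubles the protein's mass. However, it folds as a separate, tethered domain, usually helps solubility and is unlikely to exclude substrates as small as ribose and ATP. It would have to remove about 95% of RikA's efficiency to erase the difference, whereas a modest effect is much likelier.

The storage buffer supplies sodium, while ribokinase-family enzymes often need potassium, but the usual pyruvate kinase coupling mixture provides potassium and magnesium and dilutes the NaCl. Carried-over glycerol could generate ADP if any glycerol kinase copurified, but that should be slight and would appear in your no-sugar blanks.

You should therefore see A340 fall much faster with RikA, with a blank-corrected initial slope roughly twenty times that of DeoK, although the native ratio need not be reproduced exactly. DeoK may sit close to its blank at the lowest concentrations. As ribose rises, the gap will narrow if DeoK's disadvantage lies mainly in a higher Km.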